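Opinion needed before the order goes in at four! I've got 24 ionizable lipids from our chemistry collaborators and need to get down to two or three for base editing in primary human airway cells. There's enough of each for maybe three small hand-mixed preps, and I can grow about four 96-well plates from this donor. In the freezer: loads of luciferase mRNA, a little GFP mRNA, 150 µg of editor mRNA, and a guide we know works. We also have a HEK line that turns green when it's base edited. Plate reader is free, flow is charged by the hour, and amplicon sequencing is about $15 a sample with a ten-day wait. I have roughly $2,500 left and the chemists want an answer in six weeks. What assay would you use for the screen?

I'd screen by base editing in the airway cells and read it by amplicon sequencing. Don't shortlist on luciferase or GFP. They report delivery of one short mRNA, while editing needs a long mRNA and a guide in the same cell, so a dimmer lipid could be your best editor. HEK rankings may not transfer either.

- Test all 24 at one nonsaturating dose, around 50 ng total RNA per well, 1:1 mRNA to guide by weight. Triplicates plus untreated and positive controls cost about $1,170.
- Remake the best five and test three doses in triplicate, about $765 with controls.

Both rounds fit in six weeks, and 3 µg of editor mRNA per prep uses under 90 µg. Use differentiated cultures in round two if they're your target and already growing.

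Today, order primers, lysis buffer, a viability reagent and RiboGreen, so you can dose by encapsulated RNA, and check you have about 90 µg of guide.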